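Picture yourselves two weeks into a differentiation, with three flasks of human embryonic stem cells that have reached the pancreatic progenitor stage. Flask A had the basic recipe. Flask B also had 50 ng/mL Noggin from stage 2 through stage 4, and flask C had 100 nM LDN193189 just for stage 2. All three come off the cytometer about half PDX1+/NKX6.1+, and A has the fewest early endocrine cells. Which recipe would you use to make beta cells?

Many of you chose A, and A may give you next to nothing. With BMP left unblocked, a cell can display both pancreatic markers and have gut genes switched on as well. Having few early endocrine cells offers no comfort, since very productive cultures can have more of them.

So add a third antibody, against CDX2. Gate on the double-positives, and divide the number that stain for CDX2 by the number in the gate. Stay inside that gate, because even good flasks can contain CDX2 in cells without NKX6.1.

Suppose A now looks suspect, while B and C look clean. Are those two interchangeable? Here is the second trap. You should expect more beta-like cells from B, whereas C may do no better than A. We don't know whether the drug or the timing explains it, or whether CDX2 causes any harm itself, and the evidence is still modest. So give all three the same endocrine induction, count the cells with both C-peptide and NKX6.1, and pick your recipe from that.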